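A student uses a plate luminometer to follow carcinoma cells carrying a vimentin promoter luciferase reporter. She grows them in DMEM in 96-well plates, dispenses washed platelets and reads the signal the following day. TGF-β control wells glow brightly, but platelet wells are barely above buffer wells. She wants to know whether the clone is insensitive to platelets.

**Why might that conclusion be wrong?** Medium calcium can dampen induction, probably by permitting platelet activation before cell contact.

**What should she do?** She should add EGTA just before dispensing platelets, testing 0–3.5 mM in small steps around 2 mM, which approximately matches DMEM's calcium. Above 3 mM, induction may almost vanish.

**How should she choose the dose?** Evidence for the optimum is sparse, so she needs buffer and TGF-β controls at every concentration. She should select the strongest platelet signal that leaves those controls and attachment unaffected.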